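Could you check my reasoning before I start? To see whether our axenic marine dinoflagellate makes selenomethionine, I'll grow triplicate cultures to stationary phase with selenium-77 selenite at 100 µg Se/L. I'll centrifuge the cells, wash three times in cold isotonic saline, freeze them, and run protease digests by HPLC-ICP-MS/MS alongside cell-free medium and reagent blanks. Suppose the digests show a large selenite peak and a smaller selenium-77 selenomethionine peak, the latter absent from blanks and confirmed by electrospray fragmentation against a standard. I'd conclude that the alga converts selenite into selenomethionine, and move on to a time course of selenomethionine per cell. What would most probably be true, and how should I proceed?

The first thing I'd ask is whether anything besides the alga could supply that selenomethionine. Protease is itself protein and can release some as it digests itself, but that would have natural isotope abundance and appear in your reagent blanks. Bacteria could make the labeled compound, but your cultures are axenic. Selenite can react with cellular thiols during freezing and digestion, giving selenotrisulfides or elemental selenium, yet that chemistry shouldn't build selenomethionine's two bonds between carbon and selenium. A coeluting impostor is answered by your fragmentation match.

The large selenite peak is more ambiguous. Iron in marine medium can form oxyhydroxides that bind selenite, and a dense culture can raise the pH enough to precipitate minerals that the cell-free medium lacks. These would pellet with the cells and could survive saline washes, as could selenite on cell surfaces. So that peak need not represent uptake. However, carried-over selenite cannot create selenomethionine, and it doesn't enter a measurement of selenomethionine per cell. It would matter if you calculated conversion efficiency, which you haven't proposed.

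Cold saline and centrifugation can also make dinoflagellates shed their coverings or leak. That would lower recovery rather than produce a false positive, and isotonic washing should limit the loss, particularly of the protein-bound pool. Oxidation during digestion would likewise make you underestimate the product.

I'm quite confident your reading would be right: the alga converts selenite into selenomethionine, probably with much of it incorporated into protein. Go ahead with the time course as planned.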